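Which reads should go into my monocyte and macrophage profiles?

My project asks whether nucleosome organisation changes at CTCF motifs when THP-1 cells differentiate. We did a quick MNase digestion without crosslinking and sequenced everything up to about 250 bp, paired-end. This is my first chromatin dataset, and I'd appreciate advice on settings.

**Accepted answer:** Use 162–188 bp for the neighbouring nucleosomes, drop the usual 147 bp class, and give 122–137 bp its own track. Bound motifs can generate that shorter population, so broad mononucleosome settings risk mistaking CTCF for histones.

Published findings are inconsistent, so inspect size versus position wherever binding is strongest, and check that your long window excludes the motif-centred cloud.

If the short track fades, don't announce CTCF departure yet, as it may contain fragile nucleosomes. You need CTCF ChIP from both cell states, and H3 ChIP comparing gentle with extensive digestion.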